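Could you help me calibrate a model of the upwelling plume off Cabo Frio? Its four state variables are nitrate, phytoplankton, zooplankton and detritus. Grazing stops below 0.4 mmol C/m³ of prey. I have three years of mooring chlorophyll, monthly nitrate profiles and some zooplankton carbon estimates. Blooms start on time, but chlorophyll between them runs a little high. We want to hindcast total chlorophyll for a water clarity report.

Ordinary calibration will do. A single grazing cutoff becomes a concern when several grazer sizes share it and phytoplankton of different sizes compete, because small cells can then displace diatoms behind a reasonable chlorophyll total. You have one phytoplankton pool and one grazer pool, so there is no size competition to distort and no range of grazer volumes to scale across. Keep the single cutoff.

1. Reserve the third year for validation.
2. Check modeled nitrate against your profiles, so that grazing doesn't end up compensating for an error in nutrient supply.
3. Confirm the mooring calibration and your carbon-to-chlorophyll conversion.
4. Rerun with cutoffs of 0.2 and 0.3 mmol C/m³, changing nothing else. A lower value lets grazers draw the background biomass further down.
5. Choose the run with the smallest error in log chlorophyll, provided that zooplankton carbon stays reasonable.
6. Test it on the reserved year, looking at bloom peaks and quiet periods separately.

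If it holds up, use it for the report.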